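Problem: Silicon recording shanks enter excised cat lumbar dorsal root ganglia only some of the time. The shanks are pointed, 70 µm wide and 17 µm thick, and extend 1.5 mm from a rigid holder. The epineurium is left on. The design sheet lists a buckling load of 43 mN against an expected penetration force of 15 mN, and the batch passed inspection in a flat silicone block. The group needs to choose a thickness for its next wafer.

Likely cause: The 43 mN figure assumes that the tissue pins the tip, with an effective length factor K of 0.7. On a ganglion, the point can slide, or catch and then travel sideways as the tissue rolls. The shank then approaches the fixed-free condition, K = 2, and carries about an eighth as much, here only 5 mN. Contact differs each time, which explains the occasional successes.

Correction:

1. Confirm the peak penetration force F using shanks of similar section, mounted short enough that they cannot buckle. Weak shanks register only the easy entries.

2. Adopt K = 2 before applying any safety factor. This is the change that matters most. Require π²EI/(2L)² > F, where E is Young's modulus, L is the unsupported length, and I is the smallest second moment of area.

3. For width w and thickness t, substitute I = wt³/12 to get t = [12F(2L)²/(π²Ew)]^(1/3). With E = 169 GPa and F = 15 mN, the minimum is 24 µm, twice the 12 µm that pinning allows.

4. Update F, because thicker shanks need more force, and solve again. If F became 18 mN, you would need about 26 µm. Then add a separate margin for force scatter and fabrication tolerance.

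5. If that section would do too much damage, shorten the shank, choose a stiffer material, or add a rib to make a T-section. Keep K = 2 in each case.

Verification: Film repeated insertions into fresh ganglia at working angles while logging force, since the flat block can conceal sliding and rolling. A sudden force drop marks puncture, while bowing without that drop marks buckling. Compare failure loads with predictions for K = 0.7, 1 and 2. Do this before committing to a large batch, because the supporting evidence is limited and performance right at the fixed-free limit is untested.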